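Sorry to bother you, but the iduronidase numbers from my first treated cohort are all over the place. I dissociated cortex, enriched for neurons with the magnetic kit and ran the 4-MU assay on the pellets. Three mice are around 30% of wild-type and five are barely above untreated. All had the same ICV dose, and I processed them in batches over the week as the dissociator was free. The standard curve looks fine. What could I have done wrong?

You may have done nothing wrong, but I'd suspect differences between processing batches first. Adult neurons survive dissociation poorly, so waiting time, viability and debris can all change the activity per pellet. Plot the eight values by processing day and time since dosing. If you dosed together and culled across the week, timing could cut either way. Later mice had longer to lose enzyme, but ICV enzyme may take a couple of days to build up in neurons, so check whether the low five were your earliest.

Next likeliest is missed ventricles or reflux, which readily splits a cohort into high and low groups. The quickest test is to assay any undissociated brain from all eight in one run. The same split points to delivery or timing, whereas similar values implicate the cell prep or, in early mice, enzyme that hadn't yet reached neurons. Check needle tracks if you have sections, and practise with dye if they're off target.

Variable purity comes third, since a few enzyme-rich macrophages or vascular cells could inflate the high three. Check leftover fractions for CD11b and CD31.

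Next time, stagger dosing to keep the interval fixed, starting at 48 hours and piloting a later point, since iduronidase's best interval is uncertain. Include wild-type and untreated tissue in each batch, and save a piece of cortex before dissociation. Record viability, freeze washed pellets at −80°C and assay them together, normalised to protein. Wash out BSA first because it inflates that measurement, and include a reference lysate, since the 4-MU curve only checks detection. Keep all eight mice in the analysis for now.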